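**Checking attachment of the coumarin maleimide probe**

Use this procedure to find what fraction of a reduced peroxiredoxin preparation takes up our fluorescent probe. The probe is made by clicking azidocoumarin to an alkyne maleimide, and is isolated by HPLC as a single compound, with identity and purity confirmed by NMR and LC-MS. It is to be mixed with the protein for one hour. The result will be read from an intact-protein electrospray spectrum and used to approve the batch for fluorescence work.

Search for the ordinary maleimide adduct. Extra masses are a concern when an unreacted aryl-type azide meets reduced protein. Millimolar azidocoumarin needs no copper or alkyne to modify a reduced bacterial peroxiredoxin, yielding an adduct that fits the loss of N₂ and a second species 32 Da under the parent. In this procedure, the azide has become a triazole, and the leftover precursor has been removed, before any protein is added. The standard workflow applies.

1. Reduce the protein and exchange it into reductant-free buffer near pH 7. Leftover reductant can consume the maleimide, and higher pH encourages hydrolysis and reaction with amines.
2. Dissolve the purified probe in dry DMSO shortly before use, because maleimides degrade during storage in water.
3. Add probe to one portion of protein at about a tenfold excess over thiols. Add the same volume of DMSO to another portion, which supplies the reference mass.
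4. Leave both for one hour at room temperature, covered to limit bleaching of the dye.
5. Desalt both portions. This removes excess probe and the salts that would degrade the spectrum.
6. Deconvolute and look for the parent plus the full mass of the probe. Thiol addition to a maleimide releases nothing, and the triazole keeps all three nitrogens, so do not subtract 28.01 Da.
7. Include multiples of the probe mass if several cysteines are accessible. Count a further gain of about 18 Da per probe as labeled protein, since the attached ring can open by hydrolysis.
8. Divide the summed labeled intensities by the total of labeled and unlabeled intensities. This gives an estimate of the labeled fraction, assuming that the forms ionize similarly.

Approve the batch when the full-mass adducts show the degree of labeling that your fluorescence experiment requires.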